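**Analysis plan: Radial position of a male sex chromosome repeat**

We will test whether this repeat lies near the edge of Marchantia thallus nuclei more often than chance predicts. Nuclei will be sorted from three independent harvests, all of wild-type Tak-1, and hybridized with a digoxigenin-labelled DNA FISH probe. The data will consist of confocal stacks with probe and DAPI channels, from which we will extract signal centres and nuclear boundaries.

**Preparation.** Fixation strength becomes a concern when this repeat is examined in nuclei lacking NMCP. Routine formaldehyde hides their signal, so a comparison with that mutant requires 0.1% in both genotypes. Every harvest here is wild-type Tak-1, in which routine fixation detects the repeat and gives the same peripheral preference as 0.1%. No change in preparation is needed.

**Scoring.** We will select intact nuclei using DAPI alone, then report the fraction with probe signal in each harvest. Each nucleus will be divided into three concentric shells of equal volume, and each signal will be assigned to the shell containing its centre.

**Inference.** A uniformly placed point would fall in the outer shell one third of the time. We will compare the observed share with that expectation, treating harvests as the biological replicates and showing each separately. Conclusions will apply to wild-type thallus nuclei.

**Decision.** All three harvests will receive the laboratory's routine formaldehyde fixation, for the same duration and at the same temperature.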